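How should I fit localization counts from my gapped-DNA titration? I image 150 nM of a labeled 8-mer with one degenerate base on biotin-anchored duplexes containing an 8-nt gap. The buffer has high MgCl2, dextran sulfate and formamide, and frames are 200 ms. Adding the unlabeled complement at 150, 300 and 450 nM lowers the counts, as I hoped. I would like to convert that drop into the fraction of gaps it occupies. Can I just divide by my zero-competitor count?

That ratio can overstate occupancy. Counts scale with event frequency multiplied by dwell time, and your conversion assumes the dwell never changes. In the 100–600 nM range, a complementary strand can make events considerably shorter, and it needs no deliberate toehold. Invasion at frayed ends is one possible explanation, though it is not established.

Go back to the traces and link localizations into events. Fit the durations at each concentration C, including zero. If one exponential is inadequate, use two and weight by population: τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). See whether 1/τ = 1/τ₀ + kC describes the trend, letting k float.

Next, tally event frequency by itself, since that is where blocking appears. Your 200 ms frames may lose the briefest events, so try faster imaging. Also wash out the competitor and image again to confirm the sites survive. Repeat everything with a one-base mismatch, which should suppress binding far less.

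People get mixed results on this, so see what your own durations do. If they are level across the titration, plain blocking is a reasonable model.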